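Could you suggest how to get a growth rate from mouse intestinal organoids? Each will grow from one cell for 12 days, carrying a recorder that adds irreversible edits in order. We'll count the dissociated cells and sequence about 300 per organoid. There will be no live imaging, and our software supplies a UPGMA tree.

Your tree is an estimate that later steps could take as fact. When a model's structure is imposed, its free quantities bend to compensate. Fit people's remembered dot positions with a preset number of attracting points, and those points can land in the wrong places.

Here, wrongly grouped cells would probably force divisions too early, exaggerating growth. In cultured cells, re-dating a frozen UPGMA topology with an editing model can more than double the rate. For organoids that is only a suspicion, which a joint fit would test.

So infer topology and times together in SciPhy, with the origin at 12 days. If you can't, scale the UPGMA tree linearly to that height before fitting growth. Leave the sampling fraction free, because the counted value can bias the net rate r too, and check exp(12r) against each organoid's count.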